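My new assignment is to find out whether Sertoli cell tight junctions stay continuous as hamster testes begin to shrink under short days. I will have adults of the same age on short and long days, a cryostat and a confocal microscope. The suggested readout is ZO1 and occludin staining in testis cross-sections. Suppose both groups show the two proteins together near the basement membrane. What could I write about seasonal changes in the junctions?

I could write only that the proteins remain basal. Adult mice without claudin-11 keep that same overlap while their whole-mounted tubules show fragmented ZO1 and their barrier leaks. I can't assume hamsters match them, but if they do, I would miss the change I am looking for.

I'll therefore use a few animals per group, sectioning one testis for ZO1 and occludin and whole-mounting its partner by the mouse procedure.

I'll remove the fresh capsule, separate the tubules in phosphate-buffered saline (PBS) and give them 5 minutes in 1 mg/ml collagenase at room temperature. After washing, they get 5 hours at 4°C in PBS containing 1% paraformaldehyde and 2 mM CaCl₂. I'll wash, permeabilize for 25 minutes in PBS containing 0.25% Triton X-100 and 0.05% Tween 20, and wash again. Blocking takes 1–2 hours in PBS containing 5% bovine serum albumin, 10% fetal bovine serum and 0.1% Tween 20. Then come ZO1 antibody overnight at 4°C, a wash, secondary for 1–2 hours, another wash and mounting. I'll score coded confocal projections of the near wall for complete outlines or fragments.

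If long-day controls look broken, I'll fix my preparation first. If only short-day whole mounts do, I'll stop judging continuity from cross-sections. If both views look abnormal, sections can screen for the defect, and if both look normal, I'll report continuous ZO1.

To claim a seal, I'll inject separate fresh testes interstitially with 10 mg/ml sulfo-NHS-LC-biotin in PBS with 2 mM CaCl₂, starting from the mouse volume of 15 μl. After 30 minutes on ice, I'll fix, section and stain to see whether biotin stops at the junctions.

My benchmate asks, "Why do the two views disagree in those mice, and does your plan hang on the answer?"

Probably sections cut the mesh edge-on and hide its gaps, though preparation might instead tear weakened junctions. Those mice leak either way, so the plan stands. The cause does affect whether I can say breaks existed before dissection. If I find any, I'll try sections grazing undigested tubules and look for breaks that controls lack.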